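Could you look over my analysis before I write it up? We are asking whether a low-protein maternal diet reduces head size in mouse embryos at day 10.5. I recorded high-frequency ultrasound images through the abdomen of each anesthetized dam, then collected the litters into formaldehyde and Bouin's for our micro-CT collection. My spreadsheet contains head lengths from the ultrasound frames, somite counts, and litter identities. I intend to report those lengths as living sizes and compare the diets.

A hurried reviewer might see Bouin's in your methods, apply a shrinkage correction, and inflate every head by about 36%. Your lengths were recorded in the uterus, before any fixative could act, so your plan is sound.

1. Confirm the ultrasound scale and that the frames show a consistent anatomical plane.
2. Report the lengths as measured, with their spread in each diet group.
3. Compare diets with litter as a random effect, since each dam received the diet. Add somite count if you want to distinguish smaller heads from delayed development.

Correction would become relevant if you later estimated living size from the micro-CT collection. At this age, Bouin's can leave heads only about three quarters of their original linear size, and an allowance of 10–20% would fall short. You would then provisionally divide centroid size by 0.735. Experience differs among labs, so you would also need to test that divisor on a few embryos photographed before and after processing. Nothing in your present spreadsheet needs it.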